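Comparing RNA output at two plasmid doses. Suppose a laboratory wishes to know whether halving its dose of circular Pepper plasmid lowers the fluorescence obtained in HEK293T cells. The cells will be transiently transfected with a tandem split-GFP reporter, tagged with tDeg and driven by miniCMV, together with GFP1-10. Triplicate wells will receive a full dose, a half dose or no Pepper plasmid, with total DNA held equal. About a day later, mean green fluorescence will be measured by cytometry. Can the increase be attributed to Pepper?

It can, and the ordinary ratio is the right analysis. A tDeg reporter works because unbound protein is sent to the proteasome, while protein bound to Pepper survives and fluoresces.

That contrast is largely lost when the reporter is strongly expressed from EFS. In transiently transfected HEK293T cells, an EFS-driven tDeg reporter is bright in the absence of Pepper and brightens only about twofold in its presence. This is why the usual choice is UbC, which is nearly dark and activates roughly tenfold.

The reporter in this example is driven by miniCMV, a weak promoter, so the high expression behind that background is absent. With circular Pepper, the tandem split-GFP design under miniCMV keeps background negligible and gives roughly three times the contrast of the standard miniCMV reporter. Its additional signal does not come at the price of glowing control cells.

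The laboratory should use its plasmids as planned, divide the mean fluorescence at each Pepper dose by the no-Pepper mean, and compare the two ratios to see what halving the dose costs.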